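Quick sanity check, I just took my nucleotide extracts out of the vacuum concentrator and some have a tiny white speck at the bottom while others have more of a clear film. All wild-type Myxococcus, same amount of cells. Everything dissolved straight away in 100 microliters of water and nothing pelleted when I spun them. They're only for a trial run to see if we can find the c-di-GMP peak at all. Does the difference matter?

No, the difference doesn't matter, so go ahead and run them. What you can see is mostly salts and other small metabolites, which dry as a speck or a film depending on how each tube evaporated and whether crystals happened to form. There is far too little c-di-GMP to see, and since everything dissolved and nothing pelleted, the extracts are behaving as they should.

Transfer them to vials with low-volume inserts and keep them cold, or freeze them if the run isn't today. Inject a c-di-GMP standard first to establish the retention time, then a blank to check for carryover, then your extracts.

It's worth spiking a small portion of one extract with standard, since that makes a missing peak easy to interpret. If the spike shows up well but the unspiked sample has nothing, use more cells or redissolve in a smaller volume next time. If the spike is also weak, the extract is suppressing the signal, so try a fivefold dilution.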